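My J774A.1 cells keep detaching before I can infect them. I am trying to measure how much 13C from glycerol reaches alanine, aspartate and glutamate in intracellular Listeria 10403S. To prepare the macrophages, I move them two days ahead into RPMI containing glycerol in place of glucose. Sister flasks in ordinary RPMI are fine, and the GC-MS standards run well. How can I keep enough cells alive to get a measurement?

Most people would put a little glucose back. That rescues the macrophages, but just 2.5 mM can wipe out glycerol labelling in host and bacteria alike, making Listeria appear not to use it. Only one such mixture supports this warning and no safe level is known, so test any supplement against a flask with none.

Shorten the deprivation instead. Abandon the two-day adaptation and leave the cells in ordinary RPMI until you infect. At that point, rinse them and give glucose-free RPMI with 2 mM glutamine and 20 mM [U-13C3]glycerol. Make any later medium, including one containing gentamicin, without glucose too. Harvest roughly six hours later, and confirm that viability and bacterial yield compare acceptably with an infection kept on glucose.

Run macrophage protein separately from bacterial protein and correct both for natural abundance. Expect slight host labelling and several times more in bacterial alanine and aspartate. If neither fraction has any, look for leftover glucose, including from serum, before concluding anything about the bacteria.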